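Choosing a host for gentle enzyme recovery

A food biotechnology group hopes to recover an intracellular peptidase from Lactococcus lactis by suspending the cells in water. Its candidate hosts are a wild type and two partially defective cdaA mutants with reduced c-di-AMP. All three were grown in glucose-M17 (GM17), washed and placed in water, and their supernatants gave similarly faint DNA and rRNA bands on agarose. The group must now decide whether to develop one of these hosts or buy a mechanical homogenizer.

Nucleic acid release in water reflects a cell's most recent growth medium as well as its genotype. A low-c-di-AMP mutant can stay largely intact after growth in GM17, heart infusion or salted broth, yet lyse much more after growth in unsalted glucose-yeast extract broth (GY). The faint lanes therefore cannot rule out either mutant. The decision should wait for the following test.

1. Raise starters in GM17 at 30°C without shaking.
2. Make GY containing, per liter, 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4. Omit NaCl.
3. Dilute every starter 1:100 in GY and grow to an OD600 of approximately 0.5. If a mutant will not grow, find the least salt it needs and use that for all strains being compared.
4. Set up additional mutant cultures at 0.05, 0.1, 0.15 and 0.2 M NaCl. These are rescue controls and should not be used to choose the host.
5. Collect 1.5 mL at 12,000 × g for 3 minutes.
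6. Wash once in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Wash again in a tenfold dilution of this buffer. Spin for 1 minute each time and save the washes.
7. Take up the pellet in 100 µL of pure water. Within 1 minute, spin at 17,000 × g for 3 minutes, then run 20 µL of supernatant on agarose.

A promising host gives stronger bands than the wild type, and these fade after growth with salt. If all lanes are empty, look for premature release in the washes and try a further medium.

The medium comparison is documented only qualitatively and for a single mutant, and the responsible feature of GY is unknown. The group should confirm the effect beside GM17 cultures and measure recovered peptidase activity before deciding against the homogenizer. Any resulting process must specify the final growth medium along with the host.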